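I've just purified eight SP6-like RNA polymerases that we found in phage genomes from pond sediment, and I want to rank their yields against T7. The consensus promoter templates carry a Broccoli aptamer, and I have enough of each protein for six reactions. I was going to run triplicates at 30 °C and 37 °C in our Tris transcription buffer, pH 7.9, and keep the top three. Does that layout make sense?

Screening everything in T7 buffer is customary, but it can undersell a new polymerase roughly two- to sixfold, because some peak steeply near pH 6.5. Even 7.0 can miss most of that rise.

Spend your triplicates on 40 mM MES at pH 6.5 and HEPES at 7.5, both at 37 °C, and treat T7 likewise. Dilute into one neutral dye buffer, subtract blanks, and rank each enzyme's best signal against T7's best. Few enzymes have been examined this way, so see which of yours respond before dropping any.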